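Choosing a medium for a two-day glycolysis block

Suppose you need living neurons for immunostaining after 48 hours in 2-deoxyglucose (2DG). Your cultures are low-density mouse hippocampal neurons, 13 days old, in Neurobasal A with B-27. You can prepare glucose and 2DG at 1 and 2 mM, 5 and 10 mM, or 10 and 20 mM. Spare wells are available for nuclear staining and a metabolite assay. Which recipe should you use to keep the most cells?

Start with 10 mM glucose and 20 mM 2DG. Because the sugars compete for transport and hexokinase, the three recipes look equivalent, and the weakest looks gentlest. In these cultures, however, death at 48 hours increases as the pair is diluted, and 1/2 mM kills the most. The 10/20 mM pair causes no detectable excess death for up to 96 hours. The trend has limited evidence behind it, so it gives you a direction and no exact boundary.

1. Prepare the mixture, normal medium, and a control containing 10 mM glucose with 20 mM mannitol to match osmolarity. Glucose alone cannot stand in for the mixture, because levels down to 2 mM cause no clear extra death without 2DG.
2. At 48 hours, stain with propidium iodide and Hoechst. Divide the propidium iodide-positive count by the Hoechst-positive count, and repeat across independent preparations.
3. If the mannitol control shows more death than normal medium, correct the medium before judging the inhibitor.
4. If only the mixture shows excess death, do not assume that dilution will fix it. Compare several absolute concentrations at 1:2, each with its own glucose-matched mannitol control. Pairs above 10/20 mM are not established as safe.
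5. Follow additional wells to 96 hours to confirm that survival outlasts your exposure.
6. Measure NADH/NAD+ after two hours in the exact mixture you intend to use. A ratio below that of the matched control is a workable, indirect sign of inhibition.

When interpreting the staining, remember that living neurons can still be altered. Two days at 10/20 mM roughly halves evoked excitatory currents in isolated neurons that synapse onto themselves.

Use 10/20 mM for the immunostaining if it lowers NADH/NAD+ and matches both controls for survival.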